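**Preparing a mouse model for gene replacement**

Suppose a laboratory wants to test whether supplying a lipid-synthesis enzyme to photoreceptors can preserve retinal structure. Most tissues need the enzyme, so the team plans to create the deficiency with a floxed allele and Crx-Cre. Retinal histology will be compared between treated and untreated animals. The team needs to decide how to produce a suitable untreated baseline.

A conditional knockout's histology can reflect any tissue in which Cre acts. The 12-kb Crx-Cre reaches the retinal pigment epithelium, whereas the 219-kb BAC-Crx-Cre shows no detectable activity there. On an HSP90α-null background, HSP90β deletion by the former causes retinal whorls and poor growth. The latter spares growth and early lamination, although most outer segments fail to develop. This divergence is established for cytosolic HSP90, not for lipid enzymes. Nevertheless, build the model with the BAC line, and verify protein loss in stained sections, because inner retinal protein can obscure it in lysates.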